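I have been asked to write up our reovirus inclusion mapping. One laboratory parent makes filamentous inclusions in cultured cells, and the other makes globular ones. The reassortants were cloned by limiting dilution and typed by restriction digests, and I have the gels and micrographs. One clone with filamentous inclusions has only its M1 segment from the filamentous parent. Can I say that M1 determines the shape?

I cannot say so yet. That well may have received several particles, and digests can miss a second parental segment abundant enough to show in Sanger traces. They also overlook most mutations. I will sequence all ten segments from the passage we imaged, together with our own parental stocks, looking for double peaks wherever the parents differ and listing new changes. Then I will plaque-purify again, and genotype and image several subclones. Since these inherit their founder's mutations, I also need an independently derived reassortant. Until they agree, M1 is only implicated.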